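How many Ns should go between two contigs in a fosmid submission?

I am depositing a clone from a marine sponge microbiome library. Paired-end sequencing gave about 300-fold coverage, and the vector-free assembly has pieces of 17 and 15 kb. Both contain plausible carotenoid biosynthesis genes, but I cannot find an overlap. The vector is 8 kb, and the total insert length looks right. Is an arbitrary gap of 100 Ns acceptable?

Find out whether vector lies between the pieces before you join them. Prepare DNA from a restreaked colony, sequence it with long reads and close the circle with the vector left in. Insist on reads that cross every backbone completely and reach unique sequence on either side.

The reason is that a fosmid can carry two independent inserts alternating with two backbones. Short reads reduce the identical backbones to one, which your pipeline then deletes. Your length fits either structure: 40 kb with one backbone or 48 kb with two, both inside the approximate 38 to 52 kb packaging window. Adding Ns could therefore create a pathway out of genes from different symbionts. This artifact does occur, although its frequency is not established.

Check the assembly with an enzyme whose only site is in the backbone. An ordinary clone gives one fragment and a double construct gives two, which may run close together given your sizes.

Join the contigs if reads or a sequenced PCR product connect them without vector. Otherwise, deposit them separately and state that their linkage in the source DNA is unknown.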